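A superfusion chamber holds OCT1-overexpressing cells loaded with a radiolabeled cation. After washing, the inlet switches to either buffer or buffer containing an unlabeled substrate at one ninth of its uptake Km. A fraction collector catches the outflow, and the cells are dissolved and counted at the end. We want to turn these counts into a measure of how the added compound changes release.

Every count collected was previously in the cells. After correcting for tubing delay, cellular content A(t) therefore equals final lysate counts plus all counts collected after t. Define retention as F(t) = A(t)/A(0).

External occupancy, S/(Km + S), is 10%, which suggests slight stimulation by exchange. However, flow continually supplies substrate, and its internal concentration can approach influx × time/cell water. Assuming 180 pmol/min/mg and 6 µL/mg gives up to 60 µM in two minutes. That pool might obstruct export, although the site is unproven. Neither external occupancy nor uninhibited uptake therefore limits the efflux effect, and each chamber needs its own rate constant.

With F = exp(−kt), the ratio R = F_treated/F_buffer obeys ln R = (k_buffer − k_treated) × t.

Inhibition makes R exceed one, and it can reach about two within two minutes. Since F_treated cannot exceed one, controls must by then have lost at least half their label. Consequently, collect sub-minute fractions initially and continue for ten minutes. If R jumps and levels off, abandon the single exponential.

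Evidence for doubling is limited, so determine R for your pair, with empty-vector chambers alongside.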